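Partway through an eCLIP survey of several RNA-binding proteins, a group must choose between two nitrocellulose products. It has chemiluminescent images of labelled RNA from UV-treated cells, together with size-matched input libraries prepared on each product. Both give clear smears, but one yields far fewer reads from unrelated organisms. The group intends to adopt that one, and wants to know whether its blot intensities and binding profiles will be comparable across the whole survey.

**Question 1. What do the existing data leave unanswered?**

They do not show how much uncrosslinked sample RNA each product captures. Foreign reads reveal RNA already present in a membrane, which especially affects inputs because their adapters are added after transfer. Capture of sample RNA is a different property, and the less contaminated product can be worse for it. In a UV-treated lane, captured RNA and true complexes look alike, so counting everything as complexes inflates the yield. A contribution near one part in ten is plausible, and one in five or more sometimes occurs. Only a narrow range of products underlies those expectations.

**Question 2. How can the group obtain the missing measurement?**

For every protein, it should immunoprecipitate from equal quantities of treated and untreated cells, then ligate biotinylated cytidine instead of the RNA adapter. Each pair is run together, with material divided between the two products, and detected by chemiluminescence. The region destined for excision is measured in both lanes of a single unsaturated image.

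Ratio = (treated signal − local background) / (untreated signal − local background).

The inverse approximates the proportion present regardless of UV. Values below five or so merit a closer look, although this is not a validated threshold. Untreated signal that shrinks on the alternative product points to membrane retention. Little signal in either lane points to inefficient crosslinking or sample loss.

**Question 3. If the preferred product retains more, must it be dropped?**

No. Blot intensities may differ while binding profiles remain much the same, which is the usual outcome. The group should build libraries on both products and correlate peak fold-enrichments over size-matched input. It should also check how well significant peaks recur and whether repetitive and abundant RNA families shift. Replicates on a single product set the standard. Similar agreement between products supports comparing profiles across the survey, though this may not carry over to analyses lacking input normalization.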